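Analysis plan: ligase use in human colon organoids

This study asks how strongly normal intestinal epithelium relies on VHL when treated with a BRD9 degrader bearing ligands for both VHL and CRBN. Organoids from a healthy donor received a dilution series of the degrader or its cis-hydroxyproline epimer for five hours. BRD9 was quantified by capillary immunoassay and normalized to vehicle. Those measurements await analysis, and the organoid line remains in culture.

The primary comparison will be the original degrader's potency and rate in unedited versus matched VHL-knockout organoids. Subtracting the epimer's response could understate VHL's role, since an epimer that builds up further inside cells can equal or outperform its parent through CRBN alone.

Such buildup has little published support, so we will test it here. For each compound, we will divide the CRBN tracer-displacement IC50 in intact cells by that in lysate, sampling either side of five hours. If lysate values agree, a smaller quotient for the epimer points to higher exposure.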